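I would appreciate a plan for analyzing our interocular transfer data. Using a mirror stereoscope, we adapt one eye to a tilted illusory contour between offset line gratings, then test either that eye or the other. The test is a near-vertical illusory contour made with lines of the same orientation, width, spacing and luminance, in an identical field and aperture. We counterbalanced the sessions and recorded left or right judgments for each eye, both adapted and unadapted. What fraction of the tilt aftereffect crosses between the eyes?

The standard approach divides the transferred aftereffect by a reference aftereffect, and its weakness is that any background change confined to the numerator gets counted as failed transfer. This happens when a line-induced contour is followed by a bar on empty gray. In that design, the bar should be moved onto continuous lines resembling the inducers.

Your tests, however, contain the same kind of line field as your adaptor, whichever eye sees them. The weakness does not apply, and the standard ratio is appropriate.

Start by fitting P(right) = 1/(1 + exp(−a(x − b))) separately for each observer, eye and adaptation state. Here x is contour tilt, a is steepness and b is the point of subjective verticality. Take adapted minus unadapted b for each eye. Interocular transfer is then 100 × (other-eye shift)/(same-eye shift).

Give bootstrap intervals and both raw shifts, because a small denominator makes the percentage unstable. You can read reliable transfer in the ordinary way, as evidence that some adaptation occurs where the eyes' signals interact.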